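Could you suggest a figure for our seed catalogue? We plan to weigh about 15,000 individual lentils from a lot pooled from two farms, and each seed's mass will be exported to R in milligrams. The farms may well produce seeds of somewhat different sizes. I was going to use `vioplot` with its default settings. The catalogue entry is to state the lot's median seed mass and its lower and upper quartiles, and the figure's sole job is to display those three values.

Your choice of `vioplot` suits this job. It causes trouble when someone uses the outline to count peaks, because two equally large Gaussian groups about 2.5 within-group standard deviations apart come out as one bulge, even with tens of thousands of observations. If you were asking whether the pooled lot has two size classes, you would need a dip test and a different plot.

Your entry, however, asks for the median and quartiles. These appear in the inner box, which is calculated from the masses themselves and does not depend on the outline. They describe the lot correctly however many peaks it has.

Put the masses in a numeric vector, remove any records of an empty balance pan, and call `vioplot::vioplot(mass)`. Get the numbers for the printed entry with `quantile(mass, c(0.25, 0.5, 0.75))`. In the caption, give the number of seeds and explain that the dot marks the median and the box spans the middle half of the masses. Then send the default figure to the catalogue with those three values.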